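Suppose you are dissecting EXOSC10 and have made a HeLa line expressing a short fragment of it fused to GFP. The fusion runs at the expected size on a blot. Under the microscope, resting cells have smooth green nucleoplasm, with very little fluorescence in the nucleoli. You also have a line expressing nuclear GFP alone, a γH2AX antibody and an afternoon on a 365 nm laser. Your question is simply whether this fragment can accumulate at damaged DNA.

Some of you will remember that endogenous EXOSC10 is awkward in this assay. So much of it sits in nucleoli that they overwhelm the image, and there is probably little left over to travel to a break. In that case we pretreat for one hour with 40 nM actinomycin D. This curbs ribosomal RNA synthesis and frees the protein, while largely sparing the polymerase II transcription that its recruitment seems to require.

What decides whether you need that treatment is where the molecule you are imaging resides. Where is our fragment? It is spread across the nucleoplasm, and the nucleoli are dim. Whatever its parent does, this fragment has no large nucleolar pool to release. You would be exposing the cells to a DNA intercalator and to nucleolar stress for no benefit, so we run a plain stripe experiment.

First, put both lines in 10 µM BrdU overnight, which makes their DNA sensitive at this wavelength. Second, irradiate them with the same settings in ordinary imaging medium, keeping some cells unirradiated so that you know the background. Third, fix them. Thirty minutes is a sensible time to include, since the full-length protein can be seen at damage then, and you can add earlier times if you like. Fourth, stain for γH2AX, which tells you where the laser really caused damage.

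Finally, go through 20–30 cells per preparation and ask of each γH2AX stripe whether a green stripe lies on top of it. Express the answer as a percentage, and do the whole experiment three times. Score the GFP-only line in the same way, so that you can tell whether the tag accounts for anything you see.

If the fragment consistently forms stripes above that control, it is recruited. If it does not, report that you detected no recruitment at the times tested.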